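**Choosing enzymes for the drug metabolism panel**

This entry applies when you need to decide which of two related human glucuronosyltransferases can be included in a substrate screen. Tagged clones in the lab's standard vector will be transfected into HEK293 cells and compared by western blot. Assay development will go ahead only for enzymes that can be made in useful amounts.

1. Before dropping a faint enzyme, move both, with unchanged tags, into another high-expression vector. One backbone can selectively limit a relative, as happens with human G6PC2 in 832/13 cells.
2. Transfect all four constructs in one session at normal and lower doses, using two or more preparations to control for DNA quality.
3. Compare loading-corrected ratios from lysate dilutions, because saturation hides differences.
4. Suspect a ceiling if only the normal dose narrows the gap, and examine mRNA and turnover if neither does. If both do, keep both enzymes and develop their assays with the better vector.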